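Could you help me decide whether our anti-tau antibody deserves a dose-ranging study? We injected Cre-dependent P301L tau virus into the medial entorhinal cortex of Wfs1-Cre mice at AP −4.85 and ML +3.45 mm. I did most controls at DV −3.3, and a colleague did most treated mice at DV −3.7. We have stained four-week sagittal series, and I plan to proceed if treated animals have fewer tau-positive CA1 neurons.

Compare treatments only within matched placements, because depth alone could make your antibody look effective. Even in Wfs1-Cre mice, DV −3.3 sends tau selectively toward CA1, whereas DV −3.7 favors the dentate gyrus and leaves CA1 weaker.

Map each injection's center and ventral extent blind to hippocampal staining, then count both subfields. If either placement lacks enough treated and control mice, repeat at DV −3.3 before committing to dose ranging. The shift is too thinly characterized for a correction factor, so check it locally with a Cre-dependent reporter.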